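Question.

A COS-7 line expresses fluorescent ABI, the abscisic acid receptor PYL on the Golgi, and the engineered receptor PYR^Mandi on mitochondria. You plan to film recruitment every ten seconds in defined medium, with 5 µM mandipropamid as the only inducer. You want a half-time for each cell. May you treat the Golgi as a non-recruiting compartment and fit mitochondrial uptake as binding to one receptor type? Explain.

Model answer. The analysis sets one pathway to zero, which is risky when that pathway has merely been weakened. Repressed bacterial T7 promoters, for example, leak more as their polymerase becomes more plentiful.

Such leakage needs an existing activity and something to drive it. With these receptors, the driver is the abscisic acid ester ABA-AM. At 5 µM it weakly activates PYR^Mandi despite PYL's competition, probably through retained ancestral affinity, and at about 200 nM the leak is below 10%.

No ABA-AM is supplied here, and the cross-talk runs only one way: 5 µM mandipropamid produces no detectable PYL–ABI binding. The analysis therefore stands. Recruitment at 5 µM is too fast for ten-second frames, however, so lower the dose to about 50 nM, subtract each cell's pretreatment signal, and extract the half-time from its mitochondrial curve.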